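When does a higher reading mean more of what you wanted to measure? Maps of Neanderthal DNA can show surplus ancestry where chromosomes rarely reshuffle, as though selection favoured it. Probably the surviving pieces are simply longer there, and easier to spot.

Cell biologists judge gene silencers by the glow left in a reporter carrying the target sequence. Long inserts can leave more glow, possibly because the RNA folds differently, so effective silencers look weak. In both fields, a side feature moves the number.

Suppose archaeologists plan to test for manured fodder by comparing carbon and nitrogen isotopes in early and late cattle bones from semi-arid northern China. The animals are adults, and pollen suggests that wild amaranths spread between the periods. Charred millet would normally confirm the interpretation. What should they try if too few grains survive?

These groups also differ in a side feature. Amaranths use C4 photosynthesis, and eating them, like having longer DNA pieces, may inflate the signal. Later cattle could be higher in both isotope ratios without anyone spreading manure.

The region's wild C4 herbs can exceed ordinary C3 herbs in the nitrogen measure, δ15N, by about 2.3 parts per thousand, or 1–5 by species. Findings vary between laboratories, so check this in wild grazers from the same deposits, plotting δ15N against C4 intake estimated from carbon. Multiply that slope by the cattle's change in intake, and subtract. Only a clear leftover rise makes manure a candidate.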